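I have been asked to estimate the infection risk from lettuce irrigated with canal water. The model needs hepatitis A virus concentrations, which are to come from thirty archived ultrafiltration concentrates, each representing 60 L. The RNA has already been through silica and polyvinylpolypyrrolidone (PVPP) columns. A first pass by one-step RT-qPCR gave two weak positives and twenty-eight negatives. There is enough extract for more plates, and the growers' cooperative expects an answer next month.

The natural first move is to repeat the plates with bovine serum albumin (BSA) and model whatever comes out. But humic carryover can suppress RNA detection despite both columns and BSA, and I would then be calling the water safer than it is.

I'll put T4 gene 32 protein in the mix at 25 ng/µL, together with 400 ng/µL non-acetylated BSA, for samples and standards alike. It seems to help reverse transcription and could raise a suppressed signal tens of times, where BSA might at best double it. Dilution can wait, since a tenfold step costs 3.3 cycles and could erase my weak positives.

Reports are sparse and inconsistent, so I need my own check. I'll spike hepatitis A RNA into the worst extracts and water, run triplicates with each protein, both and neither, and keep the most reliable, least delayed mix.

Then every extract gets its own spike. After accounting for native RNA, a lag beyond about two cycles means further cleanup or dilution and a retest. Persistently inhibited negatives will be marked inconclusive and never entered as zeros.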